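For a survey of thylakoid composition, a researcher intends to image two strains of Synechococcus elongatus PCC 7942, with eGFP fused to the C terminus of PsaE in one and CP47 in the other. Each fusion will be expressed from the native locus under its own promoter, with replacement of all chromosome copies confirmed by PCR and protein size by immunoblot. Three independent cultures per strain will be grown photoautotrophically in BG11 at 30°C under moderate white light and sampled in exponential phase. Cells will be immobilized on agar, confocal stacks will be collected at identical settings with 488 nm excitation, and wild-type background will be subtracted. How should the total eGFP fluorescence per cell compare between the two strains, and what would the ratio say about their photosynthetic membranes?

Let's start with what we are counting. Photosystem I has one PsaE per monomer, and photosystem II has one CP47. With every chromosome copy replaced, each reaction centre should carry one eGFP, whether it sits in a trimer or a dimer.

Counting by GFP brightness grew up in nearly colourless cells such as yeast and E. coli, and it assumes that each tag gives about the same light. Our cells are packed with pigment, so does that hold? Chlorophyll and phycobilins emit in the red, which a narrow green window excludes, and subtracting wild type handles the remaining background. Absorption across a cell roughly a micron wide is modest and similar in both strains. Energy transfer to nearby pigments could differ between the tags, but both sit on the cytoplasmic face, with their chromophores several nanometres from the membrane pigments. We might get a bias of some tens of percent, whereas erasing the expected difference would take selective dimming of roughly threefold.

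We also rely on the tag leaving the complexes intact, which a band of the right size doesn't prove. PsaE is peripheral and dispensable, so some could be unbound, while tagged CP47 could disturb phycobilisome docking. Still, both termini are exposed, native promoters limit excess protein, and a fully segregated CP47 strain cannot grow photoautotrophically without working photosystem II. A severalfold distortion is unlikely, and thylakoid-localized signal with normal growth and pigment spectra would make it less likely still.

So we expect the PsaE strain to be brighter, by roughly two- to fourfold. That ratio approximates the abundance of photosystem I relative to photosystem II, per monomer, and indicates the photosystem I-rich thylakoids typical of cyanobacteria in moderate light. It describes composition, including complexes under assembly or repair, and does not directly measure their activity.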